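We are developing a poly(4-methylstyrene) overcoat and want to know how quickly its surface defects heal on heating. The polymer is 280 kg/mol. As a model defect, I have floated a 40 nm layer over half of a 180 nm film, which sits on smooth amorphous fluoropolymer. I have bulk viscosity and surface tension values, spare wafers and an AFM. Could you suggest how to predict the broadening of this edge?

Allow for the melt sliding along the coating, which bulk properties cannot predict. Slow levelling suppresses slip, yet polystyrene above roughly 100 kg/mol retains a slip length b of 300–350 nm on this surface. The scale is monomer size times monomers between entanglements, so tens of nanometres suits only short chains. At your mean thickness, h₀ = 200 nm, similar slip would accelerate healing by 1 + 3b/h₀, about sixfold. That value is unverified for your polymer. Anneal an identical film on bare silicon alongside, fit its surface tension-to-viscosity ratio with b = 0, then fix that ratio and fit only b on the fluoropolymer.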